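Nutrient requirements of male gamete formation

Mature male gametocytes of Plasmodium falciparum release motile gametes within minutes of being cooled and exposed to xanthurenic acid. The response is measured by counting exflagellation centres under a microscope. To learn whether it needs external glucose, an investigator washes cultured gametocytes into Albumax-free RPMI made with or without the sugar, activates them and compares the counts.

Include 0.1% human serum in every wash and activation medium. Serum contains about 5 mM glucose, so this adds only 5 µM, whereas half-maximal exflagellation needs roughly 100 µM. Expect a full response with added glucose and none without.

The customary 10% serum supplies enough glucose to conceal the requirement. Omitting serum makes exflagellation erratic even in abundant glucose, apparently because another serum component is needed.

Evidence for 0.1% is limited to one strain. Verify it by titrating your serum, with and without glucose, in at least three independent cultures.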